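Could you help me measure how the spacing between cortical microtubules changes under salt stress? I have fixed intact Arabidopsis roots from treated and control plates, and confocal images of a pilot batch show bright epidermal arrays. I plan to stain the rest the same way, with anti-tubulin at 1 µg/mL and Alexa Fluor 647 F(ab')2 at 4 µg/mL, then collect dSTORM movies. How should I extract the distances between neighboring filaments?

Adjust the staining first. In whole roots, that much secondary can erase filaments from the reconstruction through out-of-focus glow and overlapping blinks, however good the confocal looks.

Keep your primary at 1 µg/mL and try secondary at 0.02, 0.04, 0.1 and 0.4 µg/mL. Choose the best localization precision that leaves filaments continuous, probably around 0.04-0.1 µg/mL. Results differ between labs, so let your own series decide. Then stain both groups identically, draw profiles perpendicular to the filaments, and compare peak-to-peak distances root by root.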